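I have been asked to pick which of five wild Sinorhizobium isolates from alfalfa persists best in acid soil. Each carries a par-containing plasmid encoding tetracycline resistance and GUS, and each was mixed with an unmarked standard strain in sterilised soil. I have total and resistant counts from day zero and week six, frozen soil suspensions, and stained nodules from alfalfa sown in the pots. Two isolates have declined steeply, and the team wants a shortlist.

What did those plates actually count? They counted plasmid carriers after six weeks without selection. Some wild Rhizobium isolates shed even vectors stabilised by RK2 par genes. I don't know how common that is in Sinorhizobium, so I need a measurement for each isolate. Subtraction makes it matter more, because every cell that loses the marker joins the standard's count. With retention r, an equal competitor mixed equally scores r/(2−r), or one third at half retention.

First, I'll grow each marked isolate alone for about 20 generations without antibiotic, plate on plain medium and patch at least 100 colonies onto tetracycline. The fraction that grows is its retention.

Second, I'll put each alone into the same planted soil and repeat that measurement at week six. This is the control that matters most, since broth may not predict the pots. White or partly stained nodules here would be another warning. Isolates with nearly complete retention need no correction.

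Third, wherever there is loss, I'll plate the saved mixtures and identify sensitive colonies by strain-specific PCR or genomic fingerprinting. More patching won't tell me whose they are. Competing an isolate against its parent won't settle it either, as that mixes loss with the cost of carriage.

Fourth, if typing proves impossible, I'll approximate the true count by dividing the resistant count by r from the planted control, and only then subtract from the total. Corrected starting and final shares, p₀ and p, give the index [p/(1−p)]/[p₀/(1−p₀)]. Badly affected isolates get a rerun with a chromosomal marker validated against the parent.

Fifth, I'll compare nodule occupancy. High occupancy alongside low counts would suggest loss, although persistence and nodulation can really differ. I can't assign white nodules from the mixed pots, because the standard has no stain marker of its own.

The declines may still be real, so the shortlist waits until I know how much of them loss explains.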